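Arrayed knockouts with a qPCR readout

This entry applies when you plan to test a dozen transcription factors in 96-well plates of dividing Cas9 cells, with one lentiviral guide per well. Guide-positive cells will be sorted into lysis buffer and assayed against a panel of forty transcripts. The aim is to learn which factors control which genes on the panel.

1. Lyse on day 4 after infection, since waiting a week can lose the response. Gata3's RNA-seq signature in mouse Hoxb8-FL pools shows on days 3–5 and vanishes from day 7. Watch for this with qPCR too.
2. Collect essential factors before survival drops. Day 2 is workable.
3. Resample the same wells later, with safe-locus controls at both times, because labs' findings vary and the effect's reach is unsettled.
4. Keep the early date for each factor unless its later response is just as strong.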